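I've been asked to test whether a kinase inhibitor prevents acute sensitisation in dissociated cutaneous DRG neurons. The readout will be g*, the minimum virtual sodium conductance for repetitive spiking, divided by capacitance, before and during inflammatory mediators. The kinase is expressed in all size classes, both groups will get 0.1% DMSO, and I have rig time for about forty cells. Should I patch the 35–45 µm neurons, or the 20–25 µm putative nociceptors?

Solvent effects are the obvious worry, but DMSO is matched between groups and won't masquerade as a drug effect.

What I need to think about is that I'm measuring a change in populations that start at different levels. If a stimulus drives everything to much the same final state, the size of the response mostly reflects how far away each one began. The most excitable population can then look the least responsive.

Here the final state is a g* near 0.10 nS/pF, which mediators happen to produce in both size classes. Small neurons begin around 0.15, and larger ones at about twice that. Choosing nociceptors for their relevance to pain would cost me roughly three quarters of the signal. Even an inhibitor that worked perfectly would probably look inactive, and I'd drop it.

So I'll take the larger cells, which contain the kinase too. Their g* should fall by 45–65%, against an unreliable 10–30% in small ones, and twenty per group should detect about half block. I'll include those that spike transiently at baseline and convert with added conductance. In each condition I'll reset to −65 mV and raise the conductance, rechecking rheobase with two-second steps, until rheobasic current gives more than three spikes. If mediators alone do that, g* is zero and the cell stays in. Logs fail at zero, so I'll compare before-minus-during differences, accounting for baseline.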